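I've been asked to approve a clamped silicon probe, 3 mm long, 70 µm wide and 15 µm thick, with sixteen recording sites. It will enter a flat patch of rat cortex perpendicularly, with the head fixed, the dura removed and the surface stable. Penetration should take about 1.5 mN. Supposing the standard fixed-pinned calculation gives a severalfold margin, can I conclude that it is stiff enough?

That calculation borrows support from the tissue, which has to keep the point from travelling sideways. Where the support is missing, a column folds at roughly an eighth of the predicted load. A severalfold margin would therefore not reassure me on a sheathed ganglion, where the tip probably skids or pushes the whole structure aside.

But those motions need a slanting contact or a mobile target. I have a square approach to flat, steady cortex with its tough covering gone, which is the setting where pinning is a reasonable assumption.

I'll keep the effective length factor at 0.7. With a modulus of 169 GPa, I get about 7.4 mN, roughly five times the expected force. That leaves room for ordinary scatter and fabrication tolerance, so I'll approve the probe at 15 µm.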